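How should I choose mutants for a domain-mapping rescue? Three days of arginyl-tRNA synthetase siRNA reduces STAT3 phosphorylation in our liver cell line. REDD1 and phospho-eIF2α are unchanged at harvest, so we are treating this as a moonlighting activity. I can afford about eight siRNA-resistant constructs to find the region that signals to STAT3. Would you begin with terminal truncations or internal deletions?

Your REDD1 blot was taken after three days, long enough for turnover to adapt. Its level equals synthesis rate divided by degradation constant, so it cannot give you the rate alone. Phospho-eIF2α monitors only one brake on translation. Both can look ordinary with around 70% of synthesis gone, although how often this happens is unknown.

That matters for your map. Any deletion that damages tRNA charging might fail to rescue, and you would mislabel it a signaling domain.

Before cloning, give day-three cells two hours of [³⁵S]methionine/cysteine with normal nutrients and serum. Measure acid-insoluble counts per cell for knockdown (K), non-targeting siRNA (N) and cells pretreated for 30 minutes with 100 µM cycloheximide (B). The fraction remaining is (K − B)/(N − B).

If it is near one, start mapping. If it is low, hold control cells at rates around that value for three days using cycloheximide and, separately, lactimidomycin, changing medium and drug each day. Report phospho-STAT3, total STAT3 and the ratio.

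If the drugs lower that ratio too, there may be no signaling domain to find. If they don't, mapping is reasonable, but the knockdown could still be selectively depleting a STAT3 regulator.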